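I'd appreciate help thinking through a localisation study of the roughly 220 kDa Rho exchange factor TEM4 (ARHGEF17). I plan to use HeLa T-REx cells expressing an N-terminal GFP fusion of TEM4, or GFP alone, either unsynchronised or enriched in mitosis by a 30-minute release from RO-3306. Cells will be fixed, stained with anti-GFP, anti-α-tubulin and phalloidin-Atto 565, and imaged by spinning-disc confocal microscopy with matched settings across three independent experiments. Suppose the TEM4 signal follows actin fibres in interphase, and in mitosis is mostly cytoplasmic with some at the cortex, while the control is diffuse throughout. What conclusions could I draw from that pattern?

The comparison assumes that GFP alone experiences the same artefacts as the fusion. Free GFP is about 27 kDa against roughly 250 kDa, and is often more abundant, so matched settings do not make their intensities or nuclear access comparable. Size alone, however, would not align a protein with actin fibres. A bright control could conceal faint phalloidin bleed-through, but Atto 565 contributes very little to a normal GFP channel with sequential excitation, making that an unlikely source of clear fibres.

Mitotic rounding raises a separate possibility, since limited antibody penetration or loss of soluble protein during fixation can exaggerate a rim. The control cells are equally round and identically stained, though, and small, abundant GFP should be at least as vulnerable to both effects. Their diffuse signal argues against either being large.

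The pattern therefore supports the conclusion that GFP-TEM4 associates with actin fibres in interphase and is mainly cytoplasmic, with a cortical pool, in mitosis, and that this targeting comes from TEM4. A 30-minute release chiefly samples early mitosis, which the tubulin stain can stage. Because stress fibres disassemble then, the redistribution need not imply regulated release from actin. The conclusion describes the expressed fusion and does not establish direct actin binding or local Rho activation.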